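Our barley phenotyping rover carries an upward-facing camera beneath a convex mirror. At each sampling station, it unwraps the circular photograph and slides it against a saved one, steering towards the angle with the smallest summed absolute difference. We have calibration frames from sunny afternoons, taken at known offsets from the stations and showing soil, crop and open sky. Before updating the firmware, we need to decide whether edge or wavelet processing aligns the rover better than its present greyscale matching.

The mirror puts brilliant sky directly behind nearby barley. That contrast probably dominates the sum, tying alignment to outlines that shift quickly with position. Both proposed filters discard uniform sky, so pixels need the same help.

1. Threshold the unwrapped greyscale frames using their histogram. Inspect the mask, because pale soil must survive.
2. Zero the sky in saved and current frames, keeping other intensities. Confirm that contrast with the terrain falls, since zero is not optimised. This alone can lift pixels from last place to level with edges.
3. Compare raw pixels, masked pixels, edges and first-level vertical Haar magnitudes at 0.5, 1, 2 and 4°/px. Expect any wavelet lead at fine resolution, where distant detail survives.
4. Find the offset at which 10% of stations err by over 22.5°. Vary that threshold to check the ranking.
5. Repeat with an obstruction and 5° and 10° of pitch and roll, because winners change and the supporting evidence is mostly simulated.
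6. Credit a filter only if it beats masked pixels. Otherwise, masking alone delivers the gain.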